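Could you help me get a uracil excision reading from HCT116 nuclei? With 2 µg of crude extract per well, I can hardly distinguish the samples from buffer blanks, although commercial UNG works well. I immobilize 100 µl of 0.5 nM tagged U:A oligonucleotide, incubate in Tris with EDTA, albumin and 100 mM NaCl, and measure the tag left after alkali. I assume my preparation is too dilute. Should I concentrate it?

Try the same extract with 1 µg/ml herring sperm DNA in all reactions, standards included. Nuclear proteins are probably coating your scarce substrate despite the salt and albumin, and the added DNA gives them somewhere else to bind. Without it, cleavage generally worsens beyond roughly 0.5 µg per well, so concentrating would work against you. That boundary is loosely established, so check your own wells.

To do so, follow an extract incubation with excess commercial UNG, then alkali. Poorer cleavage than in wells given only UNG points to blocked substrate. If blocking persists with competitor, titrate the DNA at your top load, choosing the least that gives maximal cleavage with unchanged standards.

Next, run 0.5 to 4 µg of extract. Fit the standards' retained signal as y = A·exp(−Bx) + C and calculate activity as x = −ln[(y − C)/A]/B, avoiding the plateau. Work where doubling the protein doubles x. Confirm that lesion-free DNA is spared and that uracil glycosylase inhibitor suppresses most activity, as it should if UNG predominates.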